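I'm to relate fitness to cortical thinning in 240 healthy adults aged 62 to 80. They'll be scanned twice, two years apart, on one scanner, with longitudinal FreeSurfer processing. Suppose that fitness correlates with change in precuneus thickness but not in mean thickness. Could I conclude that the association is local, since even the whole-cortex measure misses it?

Differences between sites would be the usual concern, but there's only one scanner.

What bothers me is that "even", which assumes that a pooled measure is the most sensitive test of who changes. Sensitivity depends on the real spread between people relative to error, and pooling unlike parts narrows both.

My pool is the cortex, and the spread I need is in thinning rates. Over two years most of the observed spread will be noise, dragging correlations towards zero. I could easily call a widespread association local because it happened to clear the threshold in one place.

So no, I couldn't. In healthy adults, the mean loses slope variance and error in similar proportions, and ends up near or a little above the median region in reliability. Before interpreting anything, I'll estimate slope variance, S, for both measures from comparable people with four or more scans over more than four years. Error variance, E, will be half the variance of percentage differences between separate-day rescans. Then I'll calculate S/(S + E/2), using several source cohorts, because one dataset's ordering often fails in the next.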